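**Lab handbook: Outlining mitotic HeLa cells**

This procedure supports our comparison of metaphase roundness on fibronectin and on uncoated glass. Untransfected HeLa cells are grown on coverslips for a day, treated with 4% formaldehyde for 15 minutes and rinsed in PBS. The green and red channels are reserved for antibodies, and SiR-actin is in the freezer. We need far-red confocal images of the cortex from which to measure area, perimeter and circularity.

1. Confirm that fixation preceded staining. SiR-actin can cause blebs and aggregates in living HeLa cells by stabilising their filaments, but formaldehyde has already set these cells' shapes.
2. Stain with 500 nM SiR-actin as usual. The gentler SiR-XActin offers no shape advantage here and is dimmer in fixed samples.
3. Leave out verapamil, because fixed cells cannot pump dye out.
4. Rinse and image. The tightly bound stain survives washing.
5. Trace each cortex and calculate circularity as 4π × area / perimeter², using identical settings so that both surfaces can be compared.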